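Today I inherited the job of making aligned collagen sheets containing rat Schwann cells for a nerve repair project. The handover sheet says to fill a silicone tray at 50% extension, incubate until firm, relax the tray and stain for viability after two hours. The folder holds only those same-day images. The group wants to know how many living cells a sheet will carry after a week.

What worries me is relaxing the tray once the gel is firm. With embryonic hippocampal neurons, that can kill most cells by day 3, even though they are rounded at casting and stain live at two hours. These images can't answer the group's question. Schwann cells might be hardier, but I don't know that, and set collagen tends to buckle anyway.

Could I just stretch less? The effect of a smaller, late release is unknown, whereas neurons tolerate even 50% if it is released early. I'll change the timing first.

I'll load cold, neutralized collagen with cells, wait about five minutes at room temperature and relax the tray while the mixture is partly liquid. Then it gets 30 minutes at 37 °C before medium. Batches gel at different speeds, so I'll image labelled collagen and pick the earliest release that aligns well once short fibrils appear.

On days 3 and 7, I'll run live/dead and metabolic assays beside unstretched sheets. I'll check alignment separately at several depths, expecting fibrils to run across the stretch axis.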